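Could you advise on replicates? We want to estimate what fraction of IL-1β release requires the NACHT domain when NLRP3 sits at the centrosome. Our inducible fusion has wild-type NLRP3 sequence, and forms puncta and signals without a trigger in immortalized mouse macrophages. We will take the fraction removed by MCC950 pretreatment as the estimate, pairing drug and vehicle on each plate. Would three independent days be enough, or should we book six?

Day-to-day variation would worry most people, but your pairing largely handles it. Before counting days, consider that you are equating drug sensitivity with domain use in an artificially concentrated protein. Crowding can unsettle the conformation that an inhibitor stabilizes, leaving the domain active and the drug ineffective.

Centrosomal clustering probably does this to closed NACHT. Your estimate would land near zero, and six days would only make that misleading number more precise.

Trigger-free, clustered NLRP3 can withstand MCC950 even when unmutated and dosed before expression. Since other NLRP3 inhibitors still suppress it, the remainder cannot be labelled NACHT-independent. Spend three days comparing the fusion with its Walker A mutant, which cannot bind ATP, and titrating 1.5–6 µM CY-09 and 0.1–0.5 µM RRx-001. Dose 30 minutes before LPS and inducer, collect around 11 hours, and exclude concentrations that inhibit a trimerized pyrin domain. Calculate your final replicate number from the variation in those comparisons.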